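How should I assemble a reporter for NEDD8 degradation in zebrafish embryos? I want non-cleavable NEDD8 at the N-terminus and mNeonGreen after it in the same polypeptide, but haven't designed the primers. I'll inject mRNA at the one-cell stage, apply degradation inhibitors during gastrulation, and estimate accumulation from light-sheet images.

The consequential choice is the boundary between the domains, because your test protein stays permanently attached to the thing that reports it. If the two sit too close, the reporter may never become fluorescent, probably through a failure to fold or mature. This is easy to miss with an unstable protein, since you expect it to be faint anyway.

Should NEDD8 affect mNeonGreen like this, treated embryos would accumulate protein with little brightening, and you would wrongly decide that the blocked pathway hardly matters.

There is good reason to suspect it. In mammalian cells, non-cleavable NEDD8 attached directly to EGFP's N-terminus is nearly dark, whereas an eight-residue spacer gives a fluorescent protein that is still rapidly degraded. That rescue is established only for EGFP in one mouse line, so your combination needs its own test.

Design primers for two different spacers of about eight residues, and change the junction glycines to alanine to limit cleavage. Find an inhibitor treatment that clearly increases the full-length band in embryos, then image and blot matched treated and untreated groups. Divide the extra fluorescence by the extra band intensity, and compare with a destabilized mNeonGreen that you know fluoresces. Do this in the fish, as bacteria can give false reassurance. Choose a candidate that has similar brightness and remains short-lived. If both are severalfold dimmer, try another spacer or measure accumulation by blot.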